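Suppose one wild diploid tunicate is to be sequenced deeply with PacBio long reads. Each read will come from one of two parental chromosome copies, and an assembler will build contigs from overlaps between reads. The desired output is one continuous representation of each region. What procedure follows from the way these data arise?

If one purge leaves many allelic contigs, remove their reads and reassemble until none are flagged. Divergent alleles can assemble separately. Deleting one contig leaves its partner unrebuilt, whereas reassembling filtered reads builds contigs anew. With Flye and Nanopore tunicate data, flagged copies vanish and contiguity typically rises early, possibly because fewer graph forks remain. The procedure awaits comparison with re-purging and joining. For PacBio, check for lost completeness and map unfiltered reads to look for misjoins or collapses. Keep the sound round best balancing contiguity and low BUSCO duplication, last or not, if it beats re-purging.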